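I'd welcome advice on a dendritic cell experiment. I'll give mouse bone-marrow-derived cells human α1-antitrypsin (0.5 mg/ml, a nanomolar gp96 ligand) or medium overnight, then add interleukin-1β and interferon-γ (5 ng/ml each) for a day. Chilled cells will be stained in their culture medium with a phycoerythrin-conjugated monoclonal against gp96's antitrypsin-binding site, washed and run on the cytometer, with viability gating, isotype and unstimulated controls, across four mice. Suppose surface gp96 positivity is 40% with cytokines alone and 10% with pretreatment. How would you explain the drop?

Your antibody recognises the site that antitrypsin occupies, and you are staining in medium that still contains the antitrypsin. At about 52 kDa, 0.5 mg/ml is roughly 10 µM, hundreds to thousands of times a nanomolar dissociation constant. Nearly all accessible gp96 should therefore be occupied before the antibody arrives, typically at only tens of nanomolar. Chilling slows dissociation, and washing afterwards cannot restore staining that never occurred. Only the pretreated cells face this competition, and your isotype, viability and unstimulated controls will not reveal it.

To check, add the same antitrypsin concentration to chilled, cytokine-only cells shortly before staining, when trafficking is essentially stopped. A similar fall would show that competition is sufficient. To measure surface gp96 itself, use an antibody to a separate epitope that you have confirmed is unaffected by antitrypsin. Washing first may leave bound ligand behind.

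The most likely explanation for the drop from 40% to 10% is epitope masking. A real reduction could lie beneath it, but this experiment cannot demonstrate one.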